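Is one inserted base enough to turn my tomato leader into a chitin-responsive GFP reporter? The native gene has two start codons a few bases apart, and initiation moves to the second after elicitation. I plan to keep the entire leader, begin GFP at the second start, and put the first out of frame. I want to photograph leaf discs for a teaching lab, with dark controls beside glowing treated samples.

Your controls will probably glow, because ribosomes that scan past the first start still reach GFP. Keep the frameshift, give that start a strong Kozak context (adenine-rich, with a purine at −3), and add about 15 nucleotides between the starts, leaving a gap not divisible by three. Make both additions, since either alone can leak. Induction can survive the stronger start without the gene's own coding sequence. The evidence covers only one leader, so compare mock and chitin-treated discs by fluorescence and immunoblot before class.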